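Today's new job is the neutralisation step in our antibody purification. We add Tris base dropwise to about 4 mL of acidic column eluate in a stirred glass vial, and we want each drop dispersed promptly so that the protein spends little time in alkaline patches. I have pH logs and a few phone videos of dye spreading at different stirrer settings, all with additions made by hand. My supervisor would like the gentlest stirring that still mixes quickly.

Before trusting those videos, I need to know where the pipette tip was. In a few millilitres, a drop released a few centimetres up can mix some five to eight times faster than one delivered at the surface. Twice the rpm buys perhaps three to five times. A wandering hand could therefore have swamped the speed comparison.

A raised tip might also let me stir more gently. The catch is that weak circulation can erase the advantage, and low speeds are exactly where I hope to work. I cannot choose a height at high rpm and assume it carries over.

I'll test nine combinations, with the tip clamped 0, 1.5 and 3 cm above the liquid at 200, 400 and 800 rpm. The vial goes in a flat-walled water bath, lit from behind. In place of eluate I'll use acidified methyl red and thymol blue, adding a single drop with an equivalent amount of base. I want four or more recordings per combination at 240 frames per second.

From one fixed patch of the image, I'll extract the standard deviation of normalised green intensity frame by frame. The final ten frames, averaged, define fully mixed, and I'll time the 95% approach to that value. Settings that differ by less than their replicate scatter remain unranked.

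Then I'll try the candidates on real eluate with the full series of additions, checking recovery, size and polydispersity for signs of aggregation. Only base passes through the tip, so needle shear on the protein is no concern here.

The evidence for the size of the height effect is narrow, and my vial and buffer may behave differently. My own grid will decide which height and speed go into the procedure.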